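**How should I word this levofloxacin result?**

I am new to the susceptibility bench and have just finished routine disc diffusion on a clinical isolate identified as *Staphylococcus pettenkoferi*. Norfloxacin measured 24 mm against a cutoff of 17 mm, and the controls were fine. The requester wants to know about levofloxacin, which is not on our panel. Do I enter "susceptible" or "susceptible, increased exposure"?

Your 24 mm zone is about 12 mm smaller than is usual for *S. pettenkoferi*. Because this species starts near 36 mm, levofloxacin-resistant isolates can give 22–25 mm and still clear the cutoff shared across staphylococci. Enter neither phrase yet, and measure the levofloxacin minimum inhibitory concentration. Under EUCAST version 15, anything above 1 mg/L is resistant. I would do this for any passing zone below roughly 30 mm in this species. That trigger is unvalidated, so check it against your own paired results.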